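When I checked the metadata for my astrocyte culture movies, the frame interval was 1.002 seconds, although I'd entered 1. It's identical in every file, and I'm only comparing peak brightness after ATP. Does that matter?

No, that doesn't matter for comparing peak brightness. The difference is 0.2%, or 0.6 seconds over a five-minute movie, and it's the same in every file. Astrocyte responses to ATP usually last several seconds or more, so an extra 2 ms between frames won't affect how well you catch the peak. The offset is most likely a little camera readout or software overhead.

Carry on with your analysis, and use 1.002 seconds if you later need a time axis. While you have the metadata open, you can confirm that exposure, gain and illumination also match across files, since those do affect brightness.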